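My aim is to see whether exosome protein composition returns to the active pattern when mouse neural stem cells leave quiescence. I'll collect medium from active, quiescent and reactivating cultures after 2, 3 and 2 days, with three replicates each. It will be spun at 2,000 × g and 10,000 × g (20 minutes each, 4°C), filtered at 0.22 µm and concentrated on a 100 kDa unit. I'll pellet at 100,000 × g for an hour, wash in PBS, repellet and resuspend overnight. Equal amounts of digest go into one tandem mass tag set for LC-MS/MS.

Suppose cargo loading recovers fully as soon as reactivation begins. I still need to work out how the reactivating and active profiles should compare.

I'm measuring everything that accumulated in the medium over each collection period, so I first need to ask when those vesicles were loaded. If loading recovers immediately, everything newly made during the two days of reactivation carries the active pattern. The exception would be vesicles made during quiescence. Switching to reactivation medium should remove most of those already outside the cells, but some will still be waiting inside multivesicular bodies. To pull the profile halfway towards quiescence, that stock would have to supply about half the harvested protein. Endosomal contents generally turn over in hours, against 48 hours of collection, so I'd expect a minor contribution, most visible for proteins strongly enriched in quiescence.

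I also wonder about material from dead or broken cells. The two clearing spins and the filter remove cells, apoptotic bodies and large fragments, and the wash reduces soluble protein. Small membrane fragments and large complexes such as ribosomes can survive, so I wouldn't call every identified protein exosome cargo. To distort this comparison, though, that material would have to be both substantial and different between active and reactivating cultures. Nothing here suggests a wave of death on reactivation, and a similar background would leave their ratios near one. Viability at harvest and the calnexin and histone signals would show whether that assumption failed.

Reactivating cells may release fewer vesicles in total, but loading equal amounts of digest removes the yield difference and leaves me comparing composition.

I therefore expect the reactivating profile to closely match the active one, with most reporter ratios near 1, or log2 ratios near zero. The two should cluster together, and proteins that change in quiescence should be back at or near active levels, with at most a small quiescent residue.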